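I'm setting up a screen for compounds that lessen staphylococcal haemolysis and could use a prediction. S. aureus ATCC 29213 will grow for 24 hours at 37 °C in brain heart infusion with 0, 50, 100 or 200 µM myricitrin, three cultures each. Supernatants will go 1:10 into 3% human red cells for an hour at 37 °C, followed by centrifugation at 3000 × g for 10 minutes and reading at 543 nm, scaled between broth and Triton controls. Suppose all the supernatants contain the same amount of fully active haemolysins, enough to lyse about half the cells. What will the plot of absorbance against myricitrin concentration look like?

With equal haemolysin activity in every supernatant, any trend must come from something else that differs between the samples. The main candidate is carried-over myricitrin, which is absent from the broth and Triton controls and so would not cancel on scaling.

It could conceivably damage red cells itself. After the 1:10 dilution, however, it is present at no more than 5, 10 or 20 µM. Myricitrin is a fairly polar glycoside with little detergent character, and a 3% suspension provides abundant membrane. Shifting a signal of 50% lysis appreciably would require it to lyse at least several percent of the cells within an hour, which is unlikely at these concentrations.

It could also alter the colour being measured. Myricitrin absorbs mainly in the ultraviolet, although a day in warm broth may produce brownish oxidation products. Against this, lysing half of a 3% suspension releases roughly 300 µM haem, equivalent to an absorbance of about 4 per centimetre at 543 nm. The diluted products would probably contribute hundredths at most. Haem also exceeds the compound about fifteenfold, so oxidation of haemoglobin should have only a small effect. Myricitrin incubated in sterile broth and then added to red cells would confirm that both its colour and its lytic effect are negligible.

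That strong haemoglobin signal does mean that all samples need the same dilution or a short light path before reading. Otherwise the Triton control could exceed the linear range and inflate the percentages, although this would not create a dose trend.

The plot should be essentially flat from 0 to 200 µM myricitrin, at an absorbance about midway between the broth and Triton controls when read in the linear range. This corresponds to roughly 50% haemolysis at every concentration.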